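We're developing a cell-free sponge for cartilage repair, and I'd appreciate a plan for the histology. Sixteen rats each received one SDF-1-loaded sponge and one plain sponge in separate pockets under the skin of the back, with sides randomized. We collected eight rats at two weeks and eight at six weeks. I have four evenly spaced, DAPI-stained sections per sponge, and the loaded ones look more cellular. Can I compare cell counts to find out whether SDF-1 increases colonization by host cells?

The usual approach is to read more cells on the implant as better colonization, and its weakness is that it ignores the condition of the tissue supplying them. That matters in cartilage explants kept for weeks, where a crumbling articular surface appears to free chondrocytes and can make a deteriorating control outperform a protective treatment. Labs disagree on how general this is, so check it by grading the surface beside the counts if you ever use that model.

Your sponges sat under the skin of the back, with no articular cartilage nearby. That source of error is absent, and the ordinary paired comparison answers your question.

1. Have a colleague mask the treatment and harvest time on the slides.

2. Outline each sponge, leaving out the surrounding capsule. Define an outer band and a core using one rule for all samples.

3. Sample fields on a regular grid with a random start. Count nuclei with fixed settings, and verify a few fields by eye.

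4. Divide total nuclei by total sampled area across the four sections to obtain one density per sponge. Keep band and core densities too, since they show how far cells penetrated.

5. For every rat, calculate loaded density minus plain density. Your sample size is eight at each harvest.

6. Graph those differences and give their mean and 95% confidence interval at each time. Use a paired t test if they are roughly normal, with a Holm correction for testing two harvests.

If loaded sponges are consistently denser, report that SDF-1 increased host cell colonization at this site. DAPI will not tell you whether those cells are progenitors, fibroblasts or inflammatory cells, or whether they divided after arrival, so add markers if you need those answers. A claim about cartilage repair would require evidence from a joint.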